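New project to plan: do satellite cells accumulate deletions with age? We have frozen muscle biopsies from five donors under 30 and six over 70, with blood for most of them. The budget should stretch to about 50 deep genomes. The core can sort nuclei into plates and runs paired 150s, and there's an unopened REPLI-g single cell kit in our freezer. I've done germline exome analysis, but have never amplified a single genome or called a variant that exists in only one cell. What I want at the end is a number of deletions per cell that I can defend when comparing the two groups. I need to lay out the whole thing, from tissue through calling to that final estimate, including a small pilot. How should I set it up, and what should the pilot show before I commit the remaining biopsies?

I'd use primary template-directed amplification (PTA) and make small deletions your endpoint, since REPLI-g gives less even coverage and more artifacts.

- Sort PAX7-positive, 2N nuclei into plates. They are rare, so establish staining on spare muscle and confirm enrichment by RNA in sorted pools.
- Amplify about eight per donor, alongside empty wells, and screen at 0.5×.
- Sequence three per donor plus eleven bulks at 30×, using muscle where blood is missing. That makes 44 genomes, leaving six spare.
- Call indels with SCAN2, which needs cells from multiple donors for its artifact filter, and correct deletion counts for each cell's sensitivity.
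- Compare groups with a mixed model, treating donors as the replicates, and mix ages in every batch.

Pilot one young and one old donor, three cells each plus bulks, counting toward the total. Before continuing, I'd want convincing satellite identity, negligible human DNA in blanks, about 90% of germline heterozygous SNPs showing both alleles, and burdens that hold under stricter filtering and don't track amplification quality. Don't require an age difference yet.

If you mean larger deletions, test PhaseDel in the pilot, including REPLI-g cells, as it was developed on MDA. It links deletions to nearby heterozygous SNPs. Keep its allowance of one reference-looking read on the deletion haplotype, since misalignment produces these at real deletions, and its fitted per-cell support threshold, which controls the extra artifacts. Check recovery of phaseable germline deletions too. Either way, start with the PAX7 sort, the step most likely to fail.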